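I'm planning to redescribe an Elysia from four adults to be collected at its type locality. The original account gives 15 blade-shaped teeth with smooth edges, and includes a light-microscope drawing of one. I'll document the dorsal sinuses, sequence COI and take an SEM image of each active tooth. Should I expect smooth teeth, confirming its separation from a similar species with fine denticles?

Notice that the old illustration and your new images would each show a single member of a long series. When a check repeats the sampling of the original observation, it inherits the same blind spot. The two can agree perfectly while something present elsewhere in the series escapes both.

So you may well see smooth edges, but they would not confirm that these animals lack denticles, and you could end up defending a species boundary that the teeth don't support. Smooth and denticulate teeth can occur together in an Elysia radula, and even an old tooth in the descending limb can show denticles that the active one lacks. The cause is unknown, and there is too little evidence for me to give you odds. Treat the original report as unconfirmed, particularly as light microscopy can miss fine denticles.

To test it, mount the radulae sideways and run the SEM along every accessible, fully formed edge, through the ascending limb and to the end of the descending one. Log each tooth's position, state and damage, counting dirty or hidden edges as unscorable and tilting those that look plain. Keep "smooth" only if neither limb shows denticles, and state your coverage and resolution. If you find a mixture, figure both states, amend the description, and judge the separation with your sinus and COI data, along with tooth tips and reproductive anatomy.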